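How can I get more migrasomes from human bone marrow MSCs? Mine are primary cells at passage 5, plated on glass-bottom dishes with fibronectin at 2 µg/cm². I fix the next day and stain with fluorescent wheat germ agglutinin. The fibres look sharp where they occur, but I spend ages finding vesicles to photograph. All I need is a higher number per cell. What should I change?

Raising the fibronectin dose is the usual first move, but it is unlikely to give more cells fibres. Switch to poly-L-lysine at 5 µg/cm², which means 0.3 mL of 50 µg/mL over 3 cm².

Fibronectin is chosen to support crawling, yet MSCs also produce migrasomes by withdrawing their edges while staying put. Poly-L-lysine tends to beat it, along with laminins and collagen IV, probably because fibres stick better. This has not been widely tested, so run both coatings at 5 µg/cm² and compare median counts at 24 hours, looking all around each cell.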